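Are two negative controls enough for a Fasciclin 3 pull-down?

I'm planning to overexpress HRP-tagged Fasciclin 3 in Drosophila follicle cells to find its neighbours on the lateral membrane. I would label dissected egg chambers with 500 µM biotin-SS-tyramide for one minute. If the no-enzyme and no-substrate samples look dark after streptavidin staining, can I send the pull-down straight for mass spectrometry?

Change the labelling first. With a lateral bait in follicle cells, your recipe puts the strongest signal on the basement membrane, micrometres from where you want it. Both controls can be dark while this happens, because the distant label also needs enzyme and substrate. You would risk listing matrix components as Fasciclin 3 neighbours.

Cut the biotin-SS-tyramide fiftyfold, to 10 µM. Give it 30 minutes with the chambers, react with 1 mM hydrogen peroxide for a minute, and quench. This brings labelling to lateral and apical baits in your preparation. Another option is to stay at 500 µM and stop at 15 seconds, which gives mostly apical label with an apical bait and is worth trying with yours.

Keep both controls, and stain for the fusion as well as biotin. Scan from the apical surface through the matrix without saturating the detector. How milder labelling affects protein recovery isn't established, so check that on a pilot sample. Submit the pull-down when most of the biotin follows the lateral bait.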